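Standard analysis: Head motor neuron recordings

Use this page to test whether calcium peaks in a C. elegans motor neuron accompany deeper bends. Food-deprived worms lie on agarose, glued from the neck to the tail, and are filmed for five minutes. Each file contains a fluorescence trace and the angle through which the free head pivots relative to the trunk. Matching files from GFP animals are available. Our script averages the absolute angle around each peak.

1. Run the script as written. Bending needs splitting into modes when a whole-body sum mixes a crawling wave with turns, whose amplitudes can cancel. Here the trunk is glued and only one pivot is measured, so its absolute angle directly gives bend depth.

2. Plot the signed angle alongside it, because the neuron may favor one side.

3. Compare animals' averages with time-shifted traces and GFP controls to exclude coincidence and motion artifacts. If the curves are flat, report no detectable change in head deflection in this preparation.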